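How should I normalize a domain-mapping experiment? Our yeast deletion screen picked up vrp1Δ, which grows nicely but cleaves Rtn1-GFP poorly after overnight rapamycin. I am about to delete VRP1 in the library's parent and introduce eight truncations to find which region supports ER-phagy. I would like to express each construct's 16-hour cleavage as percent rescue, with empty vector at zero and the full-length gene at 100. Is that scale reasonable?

Your zero will probably be a dying culture. Losing Vrp1 badly disrupts actin patches, and severe patch defects tolerate overnight rapamycin poorly. A library copy that grows nicely may have picked up a suppressor, which your remake will lack even in the same parent. Your scale could then rank truncations by survival.

Check this by spotting library, parent and fresh strains at 25 and 37 °C. Temperature sensitivity confined to the remake suggests suppression. Stain for dead cells early and late in treatment too, since the loss is hard to predict for your allele.

Plan to express the truncations over an auxin-degradable Vrp1. Try 250 µM auxin for 90 minutes, verify depletion, and add 200 ng/mL rapamycin. Measure the rise in the percentage of Atg11 puncta carrying Atg40 between zero and three hours. Percent rescue is 100 × (construct rise − vector rise)/(full-length rise − vector rise), provided those controls separate clearly. Include vehicle, auxin without the degron, and a bulk autophagy control. This maps an early step, so make no claim about degradation from it.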